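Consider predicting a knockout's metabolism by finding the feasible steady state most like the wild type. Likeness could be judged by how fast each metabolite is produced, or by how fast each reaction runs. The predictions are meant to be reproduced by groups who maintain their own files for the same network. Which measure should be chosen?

Choose production. With reversible reactions split, coefficients S and fluxes v give intracellular turnover tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ.

Rewriting reaction i with coefficients θSₘᵢ turns its flux into vᵢ/θ and its reference into wᵢ/θ. Its flux penalty becomes |vᵢ − wᵢ|/θ, a reweighting that can change predicted lethality in yeast. However, (θSₘᵢ)(vᵢ/θ) = Sₘᵢvᵢ, so turnover is unchanged. This proves invariance, leaving accuracy a separate question.

Therefore minimize Σₘ|tₘ(v) − tₘ(w)|. Confirm that this minimum holds after scaling several competing reactions unequally, with bounds and references converted.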